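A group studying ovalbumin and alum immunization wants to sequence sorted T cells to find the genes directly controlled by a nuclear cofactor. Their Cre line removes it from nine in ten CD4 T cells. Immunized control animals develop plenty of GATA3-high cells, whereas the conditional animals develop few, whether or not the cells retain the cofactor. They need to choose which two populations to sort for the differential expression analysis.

The right pair follows from the order of events in a Th2 response.

1. Early responders release IL-4, which raises GATA3 in nearby T cells, which then release more IL-4.
2. Disabling nine cells in ten can stall this loop for all ten.
3. Deleted cells and Cre escapers then both remain undifferentiated. Sequencing them could miss the cofactor's Th2 targets, even if every cell needs it.
4. Comparing separate animals instead confounds genotype with cytokine exposure.
5. Both genotypes must therefore share an animal in which the loop runs.

Mixed marrow chimeras can provide this. Deleted cells make up the mutant share m multiplied by deletion efficiency d, leaving 1 − md intact. Here, equal mixing gives 55%.

Transplant CD45.2 mutant and CD45.1/CD45.2 wild-type marrow into irradiated CD45.1 recipients, and immunize eight or more weeks later. No sufficient fraction is firmly established, so check wild-type responses against control-only chimeras and reduce m if they lag. A paired mutant deficit in GATA3+ IL-4+ cells then establishes an intrinsic requirement. Sort the two donor populations from each mouse for sequencing.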